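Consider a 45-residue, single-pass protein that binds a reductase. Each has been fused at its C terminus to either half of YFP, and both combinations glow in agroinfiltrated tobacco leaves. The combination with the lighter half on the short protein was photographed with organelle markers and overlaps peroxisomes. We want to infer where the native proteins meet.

A fluorescent pixel arises when two fusions reach the same place, associate and assemble YFP. Schematically, signal in a compartment = delivered A × delivered B × assembly efficiency.

Delivery depends on the attached fragment, its position and the amount expressed. Both nYFP (18 kDa) and cYFP (9 kDa) outweigh this 5 kDa protein, and either might cover a targeting signal. If mitochondrial delivery falls to zero, mitochondrial fluorescence vanishes while peroxisomes stay bright. Thus two glowing combinations need not give the same map, and the lighter tag guarantees nothing.

It follows that we must vary each influence on delivery:

1. Above all, image both fragment assignments against every marker, scoring them separately. Three same-color markers require six mixes, plus controls.
2. Repeat with the short protein's other terminus tagged.
3. Begin at a total OD600 near 0.3, image on day three, and titrate.

This argument shows that a compartment can disappear, but cannot say how often. Report any differing maps and check them by immunolocalizing untagged protein.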